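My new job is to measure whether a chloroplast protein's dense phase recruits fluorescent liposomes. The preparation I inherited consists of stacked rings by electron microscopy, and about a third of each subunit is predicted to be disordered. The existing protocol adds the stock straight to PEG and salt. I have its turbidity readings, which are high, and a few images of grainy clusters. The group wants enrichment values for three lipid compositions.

High turbidity and grainy clusters can arise when a crowder pushes intact rings together while their flexible segments remain tied up in the assembly. Liposomes caught in those clumps would give me enrichment values that say nothing about a condensate. I need free subunits first.

I will use light scattering and circular dichroism to find the least urea that separates the rings and leaves the core folded, abandoning this route if no such window exists. The protein goes into urea before PEG and salt, and the urea stays. For a premix fraction f, the other solution needs (final urea − f × premix urea)/(1 − f). A 3 M target with a 4 M premix at half the volume therefore calls for 2 M.

If microscopy shows spheres, I will check that a mutant unable to build rings also makes them without urea, and test their fluidity. That mutant is my preferred material for the lipid comparison, because urea weakens condensation and could alter membrane binding too.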